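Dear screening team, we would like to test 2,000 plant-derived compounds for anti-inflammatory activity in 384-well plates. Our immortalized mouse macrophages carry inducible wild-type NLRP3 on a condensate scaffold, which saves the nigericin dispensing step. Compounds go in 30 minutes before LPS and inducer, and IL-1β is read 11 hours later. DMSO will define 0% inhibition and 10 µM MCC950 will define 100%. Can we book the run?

Thank you for the details. Your scale borrows a reference inhibitor from normally stimulated cells and applies it to a target activated by tethering many copies together. When a reference works by locking the inactive form, that change can disarm it, probably because the assembled protein no longer stays properly closed.

On your plates, the MCC950 wells are likely to read about the same as DMSO. With no window between the controls, plates would fail quality checks and percentage inhibition would be meaningless, even where there were real hits.

NLRP3 that a scaffold makes trigger-independent can be MCC950-resistant, notwithstanding its normal sequence and your pretreatment. The line remains useful, since such fusions still signal through NACHT and yield to other inhibitors. Please send one pilot plate before booking, on your present schedule, comparing MCC950 with RRx-001 (0.1–0.5 µM), oridonin (0.5–2.5 µM) and CY-09 (1.5–6 µM). Include cells expressing a trimerized pyrin domain, to flag effects on priming, viability or downstream steps. We will adopt the strongest treatment that spares those cells as the reference inhibitor, and use primed, uninduced wells to mark the baseline.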